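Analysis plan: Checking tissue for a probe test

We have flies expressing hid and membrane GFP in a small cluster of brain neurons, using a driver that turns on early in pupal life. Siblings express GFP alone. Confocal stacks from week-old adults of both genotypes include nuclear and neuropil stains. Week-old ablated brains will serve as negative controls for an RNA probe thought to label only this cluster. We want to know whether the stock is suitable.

The speed of removal matters when an experiment asks what happens during development without certain cells. Hid must accumulate, the cells must die, and their remnants must be cleared. In the pupal brain, roughly half the membrane signal can persist two days after driver onset despite almost complete loss in adults. For such questions, drivers must be chosen by loss during the process being studied.

Here, the cluster only needs to be absent from week-old adults, which is the age already imaged. Whether it disappeared early or late does not affect its use as a negative control. We will therefore use the ordinary adult check.

1. We will code the stacks to conceal genotype and confirm that acquisition settings match.
2. We will outline the cluster's territory using neuropil landmarks, keeping the anatomical region and depth consistent between brains.
3. For each brain, we will calculate R = mean GFP / mean neuropil counterstain. We will report loss as 1 − mean R(ablated) / mean R(sibling controls), along with the individual values.
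4. We will count GFP-positive cell bodies with intact nuclei. Fluorescence alone combines survivors with debris, and even a few survivors could give a real probe signal.
5. We will inspect the surrounding anatomy to confirm that the same location can be identified in both genotypes.
6. We will accept the stock if the cluster is consistently absent or nearly so and the surrounding tissue is preserved. We will then hybridize both genotypes together at one week of age, checking any remaining probe signal against surviving GFP-positive cells.

No pupal time course or comparison with an earlier driver is needed for this decision.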